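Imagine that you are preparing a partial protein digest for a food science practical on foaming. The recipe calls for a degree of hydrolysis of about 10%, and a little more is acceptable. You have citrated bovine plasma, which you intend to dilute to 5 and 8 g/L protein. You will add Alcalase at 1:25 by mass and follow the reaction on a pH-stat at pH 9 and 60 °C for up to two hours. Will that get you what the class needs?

Some of you will want to reach for dialysis tubing, so let's recall when it earns its place. Untreated citrated bovine plasma gives around two thirds of the measured hydrolysis that dialysed plasma does, even down at 5 g/L. If you wanted nearly 20%, or wanted to claim that you had found the enzyme's limit, dilution alone would let you down.

Now look at what the recipe asks for. You need about 10%, and you are working between 5 and 10 g/L. At this dose, pH and temperature, untreated plasma passes that mark within the two hours. The extra cleavage from dialysis would buy you nothing for this practical.

So measure the protein in your plasma and dilute it with water to the two concentrations. Per litre, weigh out 0.20 g of enzyme for the weaker mixture and 0.32 g for the stronger one. Set the temperature and pH, add the enzyme, and follow the base uptake. When you reach your target, heat the digest to inactivate the Alcalase, and use it for the class.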